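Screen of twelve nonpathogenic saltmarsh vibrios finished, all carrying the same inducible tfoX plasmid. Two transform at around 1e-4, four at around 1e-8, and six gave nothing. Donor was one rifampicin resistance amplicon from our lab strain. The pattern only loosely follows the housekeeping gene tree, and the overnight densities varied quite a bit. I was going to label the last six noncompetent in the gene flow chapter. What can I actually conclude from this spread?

You can conclude that at least two isolates are transformable when tfoX is supplied. Label the last six "no transformation detected under these conditions" and give each a detection limit. The four at 1e-8 are unconfirmed unless they clearly exceed their no-DNA controls, because spontaneous rifampicin resistance arises at about that frequency.

I would consider these explanations for the spread, in this order:

- The donor may match some recipients poorly. Recombination falls steeply with sequence divergence, so plot frequency against identity to your amplicon, presumably rpoB, and retest with donors made from each isolate's own resistant mutant.
- The plasmid may not induce competence equally in every host. Check retention and measure comEA or pilA induction by RT-qPCR, then adjust the inducer or try chitin. Uptake genes such as comEA also need a second regulator, QstR, so tfoX alone can understate the capacity of an isolate that makes little of it.
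- The cultures may have been in different states. Quorum sensing regulates competence through qstR in many vibrios, so match growth phase and try two densities.
- Secreted nucleases may destroy the donor. Incubate it with supernatant and run a gel, then wash the cells and add more DNA if it degrades.
- Some isolates may really have defective competence genes or quorum regulators. Genome sequences would help reveal these, although intact genes may still be poorly expressed.

The most informative next experiment is to repeat all twelve with self-derived donor, lab donor and no DNA, using three independent cultures and equal amplicon lengths. Allow the same outgrowth, take viable counts, and plate the whole reaction for weak strains. With zero colonies, the 95% upper limit is about three divided by the number of viable cells plated. If spontaneous mutants obscure the signal, use a resistance cassette with isolate-specific flanks.

If isolates stay weak with their own DNA, compare tfoX alone with a plasmid expressing both tfoX and qstR. A large gain would suggest that QstR was limiting. It may not help, and isolates with rare but confirmed transformants are better candidates than those giving none.

Rescue by self-derived DNA would point to a sequence barrier, which is a useful gene flow result. The loose fit to the tree means little with twelve isolates, and forced tfoX expression does not tell you how often they transform in the marsh.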